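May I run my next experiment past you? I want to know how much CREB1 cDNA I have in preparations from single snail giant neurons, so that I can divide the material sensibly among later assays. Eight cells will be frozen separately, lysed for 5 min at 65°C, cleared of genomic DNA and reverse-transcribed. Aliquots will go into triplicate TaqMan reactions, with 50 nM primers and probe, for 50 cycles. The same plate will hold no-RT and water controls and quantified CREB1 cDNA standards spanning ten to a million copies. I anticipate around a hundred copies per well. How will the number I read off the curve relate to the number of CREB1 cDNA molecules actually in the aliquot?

TaqMan fluorescence appears when the polymerase cleaves a probe bound between the primers, so the signal depends on copying that particular sequence. The cycle at which it crosses threshold tracks the logarithm of the starting copies, and your standards turn that into a count.

With so little template and 50 cycles, I do wonder about primer dimers and stray products. But they lack the probe site, so they won't light up. They could compete for reagents, though 50 nM primers discourage dimer formation, and serious competition would show as a bend at the low end of your curve. A hundred copies should cross somewhere in the low to mid thirties, tenfold above your lowest standard, so the last cycles won't enter into the measurement.

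So the number you read should be a good direct estimate of the CREB1 cDNA molecules in the aliquot. Expect roughly 10% sampling variation per well at that level, plus some pipetting and calibration error. Average the triplicates, multiply by total volume over aliquot volume, and divide up each preparation accordingly.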